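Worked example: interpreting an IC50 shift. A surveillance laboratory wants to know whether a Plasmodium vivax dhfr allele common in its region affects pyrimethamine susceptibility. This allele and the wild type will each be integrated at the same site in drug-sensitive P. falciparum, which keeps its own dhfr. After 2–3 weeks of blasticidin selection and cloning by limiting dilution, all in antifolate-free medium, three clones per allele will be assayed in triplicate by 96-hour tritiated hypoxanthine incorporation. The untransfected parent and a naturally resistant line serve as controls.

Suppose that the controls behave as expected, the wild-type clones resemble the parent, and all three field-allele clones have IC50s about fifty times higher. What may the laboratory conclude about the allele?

The obvious reading is that the field allele encodes an enzyme that resists pyrimethamine. The host's own sensitive DHFR would not hide this, because a resistant copy keeps folate metabolism running when the native enzyme is inhibited.

Could the clones instead have acquired a mutation or amplification of their own pfdhfr during selection? Such a change would have to arise and take over the field-allele population within weeks while sparing the wild-type transfectants. Blasticidin inhibits protein synthesis and gives no advantage to altered DHFR, and the cultures met no antifolate before the assay, so nothing would enrich these rare variants. The wild-type clones underwent the same selection and cloning and still resemble the parent, which also shows that an extra dhfr copy at that site does not itself explain the shift.

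The straightforward interpretation holds. The laboratory may conclude that the field allele confers pyrimethamine resistance, raising the IC50 about fiftyfold relative to wild-type P. vivax dhfr in this P. falciparum system.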